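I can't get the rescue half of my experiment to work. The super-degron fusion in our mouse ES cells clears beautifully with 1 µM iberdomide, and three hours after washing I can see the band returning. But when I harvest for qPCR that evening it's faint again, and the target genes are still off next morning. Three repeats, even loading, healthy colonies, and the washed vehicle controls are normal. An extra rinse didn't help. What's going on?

My best bet is that 1 µM iberdomide is too much. After 100 nM or more, a super-degron fusion can reappear at three hours and fade by six, despite an extra rinse. Retained drug is a plausible but unproven cause.

Lower the dose first. Start at 10 nM for six hours, which can deplete almost as fast while allowing lasting, though often partial, recovery. Targets differ, so also take 1, 3 and 30 nM through washout. Blot before treatment and at 0, 3, 6 and 24 hours after washing. Keep the lowest dose that depletes enough without the band fading again, and collect RNA once recovery holds. If it still fades, replating onto fresh coated dishes or generous medium changes at 1, 3 and 6 hours may help.

To test for carryover, put evening medium from washed wells onto untreated tagged cells for four hours, alongside medium from washed vehicle wells. Selective loss of the band means carryover. Otherwise, check the fusion's mRNA, since depletion may have shut down its own expression, and shorten the treatment if so. If washout remains unreliable, rescue with degron-free cDNA.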